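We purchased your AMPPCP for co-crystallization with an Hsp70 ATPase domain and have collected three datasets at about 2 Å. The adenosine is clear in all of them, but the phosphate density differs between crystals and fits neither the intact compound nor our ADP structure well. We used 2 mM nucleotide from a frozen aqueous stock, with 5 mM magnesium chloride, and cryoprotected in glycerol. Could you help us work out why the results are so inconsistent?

The likeliest cause is a variable mixture of AMPPCP and carried-over ADP, with or without phosphate. Hsp70 often co-purifies with ADP, which binds much more tightly. AMPPCP itself is very resistant to hydrolysis.

- Run ion-exchange HPLC on a denatured protein sample, washed crystals and your stock. This distinguishes carryover from stock impurities.
- If the protein carries ADP, strip it with charcoal or EDTA dialysis and confirm removal. Then try 5 to 10 mM fresh, neutralized AMPPCP with 10 mM magnesium chloride and 50 to 100 mM KCl, since potassium helps order the phosphates. Avoid phosphate and sulfate.
- Include nucleotide and both salts in the cryoprotectant to prevent washout.

Try refining your existing data with AMPPCP and ADP at complementary occupancies. If the stock shows extra peaks, please send us the trace and lot number.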